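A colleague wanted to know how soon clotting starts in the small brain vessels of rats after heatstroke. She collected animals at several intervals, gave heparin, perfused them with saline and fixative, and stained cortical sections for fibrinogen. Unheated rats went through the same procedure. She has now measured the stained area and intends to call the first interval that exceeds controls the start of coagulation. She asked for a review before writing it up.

Her sections can date stable deposition, but they may put the start of coagulation too late. Early coagula tend to drift, stick briefly and dissolve. Heparin suppresses clotting, and the flush probably carries away whatever is loose. Matching the controls does not help, because neither group's slides record what left the brain.

The essential addition is a readout without perfusion. She should image anaesthetised, unheparinised rats and controls at the earliest intervals, using fluorescent fibrinogen and a plasma label. Two-photon recordings of 15–45 minutes through thinned skull would let her count bright moving aggregates separately from fixed plugs. Label doses and skull preparation will need adapting to rats.

She should then perfuse and stain those same brains. If coagula appear in life but not on the slides, her histology misses that stage. This check matters because the reasoning rests on limited mouse evidence, and washout has not been tested directly.

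Her report should give two times, one for the first detectable coagula and one for the first deposits that withstand flushing.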